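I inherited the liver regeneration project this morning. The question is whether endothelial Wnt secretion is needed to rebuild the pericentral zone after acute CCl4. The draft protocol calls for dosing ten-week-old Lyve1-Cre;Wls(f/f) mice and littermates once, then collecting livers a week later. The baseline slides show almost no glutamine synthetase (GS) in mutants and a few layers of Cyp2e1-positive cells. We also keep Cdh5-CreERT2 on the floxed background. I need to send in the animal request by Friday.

My first question is whether these mice will have a wound to heal. I am tempted to predict a thin necrotic cuff from those Cyp2e1 layers, but animals already lacking endothelial Wls can come through one dose with normal ALT/AST and intact architecture. I would see missing GS on day 7 and call it failed regeneration, when it was missing all along.

I cannot settle this by analogy, either. Stellate cell depletion removes most of the injury, whereas endothelial Rspo3 deletion disturbs GS without protecting. Each genotype needs its own measurement.

So the injury has to precede the deletion. I will request Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls, inject CCl4 on day 0, and then give everyone tamoxifen for three days running. I also need both genotypes on tamoxifen without CCl4, since deletion shifts zonation unaided.

Day 2 is my checkpoint. I want similar ALT/AST rises over each genotype's baseline, followed by convincing lesions and perivenous F4/80-positive cells in livers taken on days 3–5. If the groups start out unequal, I cannot blame repair alone for where they end up.

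Next I will measure GS, Cyp2e1 and E-cadherin domains at about days 5, 7 and 15. Controls ought to look almost normal after a week. I expect mutants on day 15 still to have hardly any GS, a thin Cyp2e1 zone and E-cadherin beside the veins. I must not overread early E-cadherin spread, which is normal on days 2–5.

I will add a few Lyve1-Cre mutants and littermates for a pilot with an early bleed as well as one on day 2. The case for protection rests on small numbers, and a brief injury could have been missed. Finally, my conclusion must refer to endothelium generally, because Cdh5-CreERT2 cannot distinguish sinusoids from central veins.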